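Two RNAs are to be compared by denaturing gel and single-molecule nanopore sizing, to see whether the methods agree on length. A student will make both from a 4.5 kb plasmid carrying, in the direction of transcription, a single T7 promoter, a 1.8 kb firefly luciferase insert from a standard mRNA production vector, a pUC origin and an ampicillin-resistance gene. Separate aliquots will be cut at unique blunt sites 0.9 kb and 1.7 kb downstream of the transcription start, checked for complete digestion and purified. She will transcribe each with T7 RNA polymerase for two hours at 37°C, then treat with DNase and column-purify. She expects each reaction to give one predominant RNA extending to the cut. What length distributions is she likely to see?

Run-off transcription gives one length when the polymerase starts at one place, meets nothing that stops it, and falls off a clean end. We have a single promoter and digestion is checked, so long products from uncut circles should be scarce.

Could something stop it early? The pUC origin gives me pause, since backbone sequence was never chosen for uninterrupted T7 transcription. But look at the order. The insert runs for 1.8 kb and the cuts are at 0.9 and 1.7 kb, so both come before the origin. The backbone is still attached after cutting, but it now lies upstream of the promoter, and the polymerase runs out of template without reaching it.

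That leaves the luciferase sequence itself. T7 can terminate at certain hairpins and short motifs, but this insert comes from a vector used to make full-length mRNA, and she is copying only shorter stretches of the same sequence. A strong internal terminator would defeat that vector's purpose. Losing the stop codon or poly(A) tail matters for translation, but not for run-off.

What about the ends? Blunt cuts avoid the 3′ overhangs that encourage transcription back along the other strand. Over two hours, some RNA may fold back and prime its own extension, and some will gain an untemplated nucleotide or two. I'd expect a shoulder or faint longer material from that, and even twenty extra bases is only about 2% of the shorter RNA. Abortive transcripts are around ten bases or fewer and should mostly be lost on the column, along with the digested DNA. The denaturing gel takes care of folding that could mimic extra lengths.

So she should see one predominant RNA near 0.9 kb and one near 1.7 kb, respectively, probably with a little shorter and longer material. I'd go ahead as planned.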